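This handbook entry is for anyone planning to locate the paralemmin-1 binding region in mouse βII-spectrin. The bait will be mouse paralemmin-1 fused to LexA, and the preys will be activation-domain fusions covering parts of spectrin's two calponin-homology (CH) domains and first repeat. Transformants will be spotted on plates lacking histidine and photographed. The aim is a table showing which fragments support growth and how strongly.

1. Mark helices as well as domains before ordering primers. The first helix of CH2 suppresses the signal with this bait, so a panel cut only between domains understates the interaction.
2. Build 169–411 and 185–411 as a matched pair. The first keeps CH2 whole and is weak, while the second starts just after the helix and is strong. Expect no signal from 1–411, which also contains CH1.
3. Pair every prey with both bait and empty bait vector. Discard any cut prey that grows with empty vector, because its growth does not report binding to paralemmin-1.
4. Spot on 0, 1, 2, 5, 10, 20, 50, 100 and 200 mM 3-aminotriazole. Without it, weak and strong interactors can look the same.
5. Blot for prey levels. If the prey with whole CH2 is scarce, fix its expression before describing the helix as inhibitory.
6. Make further deletions from 185–411, because its strong signal makes losses easy to see. Include 231–349, which works almost as well, as your first shorter fragment.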